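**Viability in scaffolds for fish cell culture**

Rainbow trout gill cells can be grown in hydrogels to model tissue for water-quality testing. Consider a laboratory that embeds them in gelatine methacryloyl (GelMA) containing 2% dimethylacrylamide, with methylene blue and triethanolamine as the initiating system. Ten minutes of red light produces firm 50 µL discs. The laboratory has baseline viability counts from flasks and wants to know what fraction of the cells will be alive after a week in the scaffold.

Firmness does not mean that polymerisation is complete. Most of the dimethylacrylamide may remain free, and returning discs straight to culture temperature increases its toxicity. Cure at 4 °C, then wash each disc once or twice at 4 °C, allowing ten minutes and 3 mL of medium per wash. Renew the medium before warming.

Because prior chilling stiffens some GelMA gels, hold its duration constant and measure the modulus. Protection is unestablished in fish cells, so verify cold tolerance and follow survival beside room-temperature controls on days 0, 1 and 7.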